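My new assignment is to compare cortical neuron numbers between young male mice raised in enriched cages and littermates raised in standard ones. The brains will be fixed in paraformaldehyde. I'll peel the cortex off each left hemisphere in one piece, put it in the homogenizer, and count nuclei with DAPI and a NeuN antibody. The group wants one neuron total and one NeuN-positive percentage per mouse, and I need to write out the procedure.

Do these numbers need any adjustment? I know of a shortfall in mouse cortex that has been embedded, sectioned and dissected into many gray matter areas. The areas add up to around a quarter to a third less than the opposite cortex counted whole. But my cortex goes into the homogenizer in one piece, and I won't be adding up regions. Mine is the very kind of count that those sums are compared against, so the ordinary procedure is right.

1. I'll code the samples so that I don't know the housing group, then remove and weigh each cortex, using the same landmarks and treating the white matter the same way throughout.

2. I'll homogenize it in a glass homogenizer in dissociation solution, 40 mM sodium citrate with 1% Triton X-100, until no fragments are visible.

3. I'll transfer the suspension and the homogenizer rinses to a graduated tube, add DAPI, and record the final volume.

4. I'll mix well and count several aliquots in a hemocytometer. Total cells equal the mean number of nuclei per milliliter multiplied by the volume in milliliters, allowing for any dilution.

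5. I'll label a separate aliquot for NeuN and score at least 500 DAPI-stained nuclei as positive or negative. The positive count divided by the number scored gives the neuronal fraction.

6. I'll multiply that fraction by total cells to get the neuron number, and subtract to get the number of other cells.

7. I'll uncode the samples and compare the housing groups, with each mouse contributing one value per measure.

The methods section will state my boundaries and say that the values refer to the left cortex. I'll report the neuron totals and percentages directly, with no sectioning correction.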